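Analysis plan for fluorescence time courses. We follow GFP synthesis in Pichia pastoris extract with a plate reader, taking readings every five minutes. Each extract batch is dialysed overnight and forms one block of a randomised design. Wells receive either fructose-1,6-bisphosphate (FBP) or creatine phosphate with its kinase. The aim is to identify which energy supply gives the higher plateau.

Add an undialysed arm to every batch before ranking anything. Dialysis probably depletes small molecules needed for glycolysis, handicapping FBP while sparing the self-contained kinase system. Without it, FBP may go from losing to yielding about twice as much. NAD and phosphate supplementation will not replace this arm, since rescue appears ineffective and NAD can inhibit undialysed reactions.

We will subtract no-template blanks, fit plateau = batch + processing + source + processing × source, and rank all four combinations. Support for the reversal is slim, so our own estimates will decide.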